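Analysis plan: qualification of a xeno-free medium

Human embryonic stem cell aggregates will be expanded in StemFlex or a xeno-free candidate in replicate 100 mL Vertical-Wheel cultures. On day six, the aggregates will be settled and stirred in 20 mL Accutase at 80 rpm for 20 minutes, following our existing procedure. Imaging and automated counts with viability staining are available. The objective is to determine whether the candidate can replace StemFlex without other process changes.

The candidate inherits a fast, low-volume harvest established in another medium. Such a harvest can lose half the cells while the survivors read over 80% viable. The primary endpoint will therefore be recovery: total cells harvested divided by the product of pre-harvest density and remaining culture volume. Density will come from a fully suspended sample, digested for 20 minutes in an unstirred tube and corrected for concentration. StemFlex replicates will define acceptable recovery. Because digestion times are equal, a marked deficit will make medium-dependent shear sensitivity our working hypothesis, to be checked with slower stirring.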